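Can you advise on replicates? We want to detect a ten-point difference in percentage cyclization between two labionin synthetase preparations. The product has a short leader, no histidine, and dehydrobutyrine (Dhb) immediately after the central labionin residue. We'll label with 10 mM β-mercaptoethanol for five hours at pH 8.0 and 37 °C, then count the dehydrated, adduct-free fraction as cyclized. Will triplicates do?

Before estimating scatter, consider that your calculation defines product by its failure to react, although it retains a potential target within its ring. Cyclization can change such a group's reactivity, creating a bias that replication cannot remove. Any product labelled at Dhb would be scored as uncyclized, lowering both yields and squeezing them together.

Labionin can strongly activate that Dhb, crowded as it is, probably through local distortion. Evidence is limited to one scaffold, but expect over 70% labelling even though linear Dhb stays unreacted. Your ten-point gap could shrink to under three.

Measure ring closure by the fraction that resists iodoacetamide (+57.02 Da), and check for suppressed fragmentation within the ring. Confirm by hydrolysis, derivatization and LC-MS that both preparations make labionin. Then run pilot triplicates of the iodoacetamide assay and use their spread to set your replicate number.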